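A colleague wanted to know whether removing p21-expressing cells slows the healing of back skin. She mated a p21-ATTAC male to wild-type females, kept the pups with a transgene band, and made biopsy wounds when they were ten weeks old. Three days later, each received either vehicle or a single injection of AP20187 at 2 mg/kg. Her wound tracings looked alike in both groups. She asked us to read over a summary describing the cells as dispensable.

Repeat this in confirmed homozygotes, with heterozygotes alongside. Her cross gave single-copy carriers, which may make too little caspase for that injection to kill effectively. Keep her schedule in one cohort to isolate transgene dosage, and inject another shortly before biopsy. Day 3 is probably too late, since stored mRNA yields p21 at the margin from about 90 minutes and those cells contribute early. Judge closure over days 1–3. Because laboratories report mixed outcomes, she should verify loss of dermal p21-stained cells a day after dosing. Until then, "dispensable" is unsupported.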